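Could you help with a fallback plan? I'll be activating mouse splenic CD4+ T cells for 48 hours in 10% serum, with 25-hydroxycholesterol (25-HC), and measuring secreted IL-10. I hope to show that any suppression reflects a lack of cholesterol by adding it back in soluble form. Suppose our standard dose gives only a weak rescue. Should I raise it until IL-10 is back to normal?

You would be adjusting a supplement until an inhibitor's effect disappears, while watching only the final output. That procedure selects for anything that defeats the inhibitor. The winning dose might satisfy a need, or it might simply be enough to stop the inhibition from operating.

In your case, a cholesterol dose that let the biosynthesis pathway restart would give a beautiful rescue. You would attribute it to cholesterol supply, although the cells might have regained an upstream intermediate.

There is a specific reason to suspect this. In human CD4+ T cells activated for 36 hours, adding soluble cholesterol to 25-HC restores SREBP-2 target expression, where you would expect it to reinforce repression. The cause is unknown, and I can't say whether mouse cells at 48 hours do the same.

So titrate, but collect RNA at every cholesterol dose, with and without 25-HC, including vehicle and 25-HC alone. Measure Ldlr, Hmgcs1, Fdft1 and Dhcr7 relative to the same mouse's vehicle culture. A dose that restores IL-10 while leaving those genes repressed is probably a true bypass. If genes and cytokine climb together, don't claim a shortage. Test the need for the pathway separately with atorvastatin, with and without mevalonate, taking the human doses of about 5 µM and 250 µM as starting points.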